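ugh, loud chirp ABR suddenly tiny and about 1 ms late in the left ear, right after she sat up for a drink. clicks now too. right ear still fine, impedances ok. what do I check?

The left insert has most likely worked loose when she sat up. Less sound reaching the eardrum makes both chirp and click responses small and late, and good impedances tell you nothing about sound delivery. Check these in order:

- Take the foam tip out, roll down a fresh one, pull the pinna up and back, and insert it fully. Hold it for about 20 seconds while it expands.
- Follow the tube for a kink, a pinch under her shoulder or a loose connection, and look for wax blocking the old tip.
- Listen to the left earphone at a moderate level. If it's weak, reseat the plug and swap in the right transducer and tube. Recovery with the swap points to the left hardware.
- If the sound is fine but the response is still poor, do otoscopy and tympanometry. Wax may have been pushed inwards, or swallowing may have changed middle ear pressure, which a yawn can clear.

Rerun one click block at the earlier level and overlay it on a trace from before the drink. If they match, carry on, repeat the left ear runs since she moved, and clip the transducer to her collar with some slack.

If it stays poor and she notices new muffling, tinnitus or dizziness, stop the loud stimuli and get an audiogram and medical review today.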